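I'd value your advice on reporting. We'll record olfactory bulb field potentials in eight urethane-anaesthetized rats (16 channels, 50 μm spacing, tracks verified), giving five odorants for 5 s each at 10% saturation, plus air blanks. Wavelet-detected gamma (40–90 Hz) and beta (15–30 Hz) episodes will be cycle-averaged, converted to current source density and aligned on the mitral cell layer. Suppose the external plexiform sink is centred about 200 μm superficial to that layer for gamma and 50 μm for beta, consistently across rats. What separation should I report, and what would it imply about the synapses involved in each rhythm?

The centres differ by 150 μm, or three contact spacings, which your probe can resolve. Both rhythms come from the same track, so any error in locating the mitral layer cancels.

I do wonder whether membrane filtering could give two maps from one set of synapses. Frequency changes how far current travels along a dendrite before leaving, so it can reshape the return sources. But an excitatory sink stays near the synapses carrying it, and filtering would have to move yours across much of the layer. That is implausible, so I'd read these as different input depths.

Those sinks mainly reflect excitation of granule cell dendrites. Mitral lateral dendrites run mostly in the deep external plexiform layer, while tufted dendrites run more superficially, which suggests the partners involved.

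I'd report a separation of about 150 μm, with a confidence interval from the eight within-rat differences. It implies largely distinct sets of dendrodendritic synapses: superficial ones, probably tufted–granule, for gamma, and deep ones, probably mitral–granule, for beta.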